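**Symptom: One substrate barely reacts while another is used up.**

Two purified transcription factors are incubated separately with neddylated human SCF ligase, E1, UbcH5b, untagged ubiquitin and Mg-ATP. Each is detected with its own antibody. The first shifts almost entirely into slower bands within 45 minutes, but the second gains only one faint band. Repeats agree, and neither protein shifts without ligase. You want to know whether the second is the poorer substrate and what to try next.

A gap like this can be misleading when ubiquitin carries a His6 tag, which can suppress modification of one substrate while sparing another. These reactions contain untagged ubiquitin, so that cause is absent. Accept that the second protein is modified less efficiently under these conditions, and work through the usual checks.

1. **Measure the gap.** Combine 0.2 µM substrate, 75 µM of your present ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Stop aliquots in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes. Run a matching series without ligase.
2. **Quantify the unmodified band.** Using unsaturated exposures, calculate conversion as 1 − U(t)/U(0), where U is that band's intensity. Compare initial slopes after subtracting any loss without ligase. Ladder brightness cannot be compared between two antibodies.
3. **Try Cdc34 in separate reactions.** A substrate that mainly receives single ubiquitins from UbcH5b may be modified much more efficiently by Cdc34. If UbcH5b is too slow to measure, use 1 µM E2 and 150 nM ligase for both proteins.
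4. **Check folding.** Look for aggregation by size-exclusion chromatography, and prepare fresh protein if necessary.
5. **Check binding.** Test whether the ligase pulls down the weak substrate, with the strong one as a positive control and empty beads as a negative control.
6. **Check priming.** Many SCF substrates must be phosphorylated before they are recognized. Supply any required modification and repeat the time course.

If one change rescues the reaction, compare both proteins again under that condition. If the gap persists with folded, properly primed protein and either E2, report the second factor as the poorer substrate in vitro. Whether the ligase regulates either factor in cells requires separate experiments.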